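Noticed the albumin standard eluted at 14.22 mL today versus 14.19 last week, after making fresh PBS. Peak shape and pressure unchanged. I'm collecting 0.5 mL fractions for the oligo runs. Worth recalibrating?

No, carry on with your current calibration. A shift of 0.03 mL is about 0.2% of the elution volume and only 6% of one fraction, which is ordinary variation with a fresh batch of buffer. Unchanged peak shape and pressure also suggest the column is fine.

Keep the same fraction windows, and log today's value with the PBS batch. When comparing oligo runs, sum the fractions across each peak, since a small shift can move a little signal into the neighboring tube.

I would look again if albumin moved by more than about 0.1 to 0.2 mL, drifted steadily in one direction, or began to broaden or tail. In that case, check the buffer's pH and conductivity, the flow rate and the top of the bed before recalibrating.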